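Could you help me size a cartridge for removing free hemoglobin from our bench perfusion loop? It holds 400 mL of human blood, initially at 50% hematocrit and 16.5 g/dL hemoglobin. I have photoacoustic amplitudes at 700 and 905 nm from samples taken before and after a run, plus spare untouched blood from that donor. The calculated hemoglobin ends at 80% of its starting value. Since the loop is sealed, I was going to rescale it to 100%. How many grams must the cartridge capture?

Keep that decline, because your cartridge estimate depends on it. In concentrated blood, near-infrared photoacoustic hemoglobin falls roughly in proportion to the fraction of cells ruptured, even in a sealed loop. Rescaling would erase the evidence of release.

1. Normalize the amplitudes for fluence and gain, and confirm that the geometry stayed fixed.
2. Solve Pi = εHb(λi)·a + εHbO2(λi)·b at both wavelengths, and take T = a + b. With T0 from the starting sample, the provisional lysed fraction is f = 1 − T/T0, here 0.20.
3. Fully lyse and clarify some spare blood, confirming by independent assay that its hemoglobin was retained. Blend it with untouched blood to cover 0–30% lysis, fit estimated against known fractions, and correct f. Raw values tend to run high toward the upper end.
4. Multiply corrected f by the loop's hemoglobin mass. Provisionally, 0.20 × 16.5 g/dL × 4 dL gives about 13 g to capture.

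This relationship has had little independent testing, so confirm the load with a supernatant hemoglobin assay before ordering.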